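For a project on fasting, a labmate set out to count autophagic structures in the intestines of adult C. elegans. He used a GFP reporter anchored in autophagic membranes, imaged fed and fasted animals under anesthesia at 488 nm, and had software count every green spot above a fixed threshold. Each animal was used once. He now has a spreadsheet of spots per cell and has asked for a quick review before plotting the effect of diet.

The counts probably include autofluorescent gut granules. A threshold cannot tell these from equally bright reporter puncta, and diet may alter the granules too.

I recommend repeating the experiment with heat-fixed animals. A short treatment at 95°C removes nearly all the intestinal autofluorescence in this channel, whereas reporters held in autophagic membranes usually remain visible where they were. He should wash the worms without levamisole, reduce the volume, pour on roughly 1 ml of preheated water, and cool them quickly. A time course from a few seconds to a minute will identify the briefest effective treatment.

Because the method rests on few images, he must validate it for counting. For each diet, he needs tagged and untagged worms, both live and fixed, at unchanged settings. Fixed untagged worms should yield almost no spots, and puncta in granule-free areas should look alike before and after heating.

He should not normalize to diffuse cytoplasmic GFP, since soluble protein is poorly preserved. That pool, like lumen shape, has to be measured live.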